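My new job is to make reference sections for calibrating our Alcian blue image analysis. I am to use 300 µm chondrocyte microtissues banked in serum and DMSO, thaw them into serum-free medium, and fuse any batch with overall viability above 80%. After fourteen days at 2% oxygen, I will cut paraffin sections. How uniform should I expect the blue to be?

I notice that the pass mark says how many cells survive without saying where. If harm is concentrated in one place, everything spared makes it look mild and widespread. I remember the same trap with DLC1, a regulator that blocks Rho signalling at the underside of blood vessel cells. Extracts of whole cells show no drop, because Rho remains active elsewhere.

For me, the underside's counterpart is each microtissue's surface. At this diameter, complete death to a depth of 10 µm leaves about 81% alive, which passes. Those surfaces would end up running through my sections, and I would calibrate the software against flawed tissue.

I should expect blue islands divided by pale seams, and less glycosaminoglycan overall. An immediate move into serum-free medium can kill surface cells, presumably because the proteins' osmotic pull disappears so fast, and two weeks of culture cannot be trusted to repair the joints. I will clear the DMSO from each 1 mL vial with 10 mL of warm medium containing 90% serum. Then I will lower the serum to 50% for five minutes, to 10% for another five, and finally to zero.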